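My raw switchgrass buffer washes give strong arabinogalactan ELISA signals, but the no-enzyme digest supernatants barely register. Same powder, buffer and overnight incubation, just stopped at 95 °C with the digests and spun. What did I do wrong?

My best bet is the 95 °C step. Even five minutes can remove much of the soluble arabinogalactan signal from raw grass, probably because the glycans are attached to proteins that precipitate and get spun out. If so, spinning before heating won't protect them. Heating raw powder can also release starch and other material that competes for the plate.

Instead, chill digests and controls on ice, spin cold and freeze aliquots. The enzymes remain active, so thaw on ice just before coating, and check whether adding enzyme to a control at coating lowers its signal.

To confirm, split one no-enzyme incubation three ways: spin without heating, spin then heat the supernatant, and heat then spin. Coat each at 1:10, 1:100 and 1:1,000 beside a wash at the same powder-to-buffer ratio. Use heat only where it matches the unheated portion. If dilution improves the signal, suspect competition.

If all three fail, check whether the controls used prewashed powder, since washing removes soluble arabinogalactan.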